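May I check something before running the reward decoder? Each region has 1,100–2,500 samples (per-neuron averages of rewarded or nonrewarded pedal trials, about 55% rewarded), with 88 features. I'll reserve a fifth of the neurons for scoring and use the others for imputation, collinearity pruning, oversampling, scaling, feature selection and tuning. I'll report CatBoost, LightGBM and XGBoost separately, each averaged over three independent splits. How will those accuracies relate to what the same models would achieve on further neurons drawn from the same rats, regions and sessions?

A held-out score estimates performance on new data when the scoring samples have had no influence on the model and are drawn in the same way as the data you want to generalize to. Your unit is the neuron, and a neuron's rewarded and nonrewarded averages will resemble each other, so reserving whole neurons is the right split. Imputation, pruning, oversampling, scaling, selection and tuning all learn from data, and you confine them to the training neurons. Reporting all three models also avoids the optimism of picking a winner by its test score.

I do pause over the fact that neurons recorded together share trials and animal state, so training and test neurons aren't fully independent. That could flatter an estimate for new rats or new sessions. But you are asking about further neurons from these same sessions, which would share that structure just as your test neurons do. It therefore doesn't bias the estimate you want.

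That leaves sampling noise. A fifth gives you about 220–500 test samples per region. At an accuracy of, say, 75%, the standard error for one split is roughly 2–3 percentage points, give or take a little for the pairing within neurons. Averaging three splits reduces this, although they reuse one pool of neurons, so their spread is only a loose guide to the uncertainty.

So your accuracies should be essentially unbiased estimates of what those models would achieve on further neurons from the same rats, regions and sessions, usually within a few points in either direction. A final model refitted on all the neurons might do slightly better. Compare the scores with the 55% you would get by always guessing rewarded, and treat gaps of a point or two between the three algorithms as ties. You can run it as planned.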